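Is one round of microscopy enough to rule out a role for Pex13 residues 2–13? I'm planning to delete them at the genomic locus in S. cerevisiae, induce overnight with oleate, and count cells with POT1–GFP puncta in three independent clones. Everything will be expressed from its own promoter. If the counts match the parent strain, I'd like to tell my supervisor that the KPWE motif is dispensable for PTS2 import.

Those puncta form when the carrier Pex7 brings POT1–GFP into peroxisomes, and oleate-induced yeast has enough Pex7 to hide a real defect. Your deletion looks normal at native levels. With about tenfold less Pex7, its PTS2 import is markedly impaired while wild type keeps working. Extra clones won't reveal that.

In both strains, put a tetracycline-responsive riboswitch just upstream of the PEX7 start codon and a single FLAG tag at the C terminus. Induce for 16 hours at 30 °C in 1% yeast extract, 2% peptone, 2% glycerol, 0.1% oleic acid and 0.25% Tween 40 with 250 µM tetracycline. Image them beside cultures with native Pex7, including RFP–FOX2 as a PTS1 control. Blot the imaged cultures to confirm that Pex7 fell equally.

Also compare Pex7 in the membrane pellet with total Pex7 at native expression. It builds up there in this mutant, probably through poor return from the matrix, although stalled entry remains possible.

If only the mutant's POT1–GFP fails at matched low Pex7, tell your supervisor that the motif is required when carrier is limiting.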